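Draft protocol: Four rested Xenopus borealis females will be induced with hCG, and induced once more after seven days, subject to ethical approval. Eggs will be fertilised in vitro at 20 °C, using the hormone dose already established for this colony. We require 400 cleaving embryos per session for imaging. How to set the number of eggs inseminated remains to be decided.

Comments: Borrowing another species' dose would worry most readers, but yours is established locally.

The open question concerns two harvests taken close together. A full-sized repeat harvest can hide a smaller usable fraction, so sizing both alike risks leaving your second imaging day short.

Rested Xenopus laevis re-induced at this interval lay about as many eggs again, but are best budgeted at two-thirds of their earlier cleavage proportion. The decline is unexplained and less firmly shown than the maintained yield. Neither can be assumed in borealis, so treat the allowance as provisional.

1. Size the first session from colony records. Count each female's eggs and measure the proportion cleaving, p, in about 200.
2. At the second, count again and inseminate 400 / (0.65 × p) eggs, or about 770 if p is 0.8.
3. Keep clutches separate, score early, and fertilise more if necessary.
4. Include rested females with the same sperm, and replace 0.65 with your own ratio after several cycles.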